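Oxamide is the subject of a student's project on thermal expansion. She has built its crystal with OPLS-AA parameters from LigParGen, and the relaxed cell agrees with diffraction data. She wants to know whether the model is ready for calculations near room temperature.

Electrostatic attraction scales with products of charges, so by recalculating charges, LigParGen effectively replaces tabulated OPLS-AA with another force field. Its stronger charges apparently make crystalline urea collapse into a dense amorphous solid. Minimization lacks thermal motion, and disordered molecules still bind, so relaxed cells and cohesive energies can both miss this.

Only dynamics can show whether oxamide is affected. Simulate about 5 × 5 × 5 cells for at least 10 ns at 300 K and 1 bar, scaling axes independently, alongside a tabulated control. Reject any model that loses the experimental packing.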